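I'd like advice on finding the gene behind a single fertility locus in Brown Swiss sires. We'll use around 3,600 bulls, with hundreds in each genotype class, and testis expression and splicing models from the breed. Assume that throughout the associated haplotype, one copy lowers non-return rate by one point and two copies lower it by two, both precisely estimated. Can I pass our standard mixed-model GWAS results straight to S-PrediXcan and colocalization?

Yes, those are the right input. The standard scan falls short when heterozygotes resemble one homozygous class, as at recessive fertility loci in this breed. There it is worth also passing along the stronger of two recessive codings per variant, and checking any added candidates with null simulations.

Your heterozygotes sit halfway between the homozygotes. Allele dosage describes that pattern exactly, and pooling two genotype classes would throw away signal.

Align the effect alleles with your prediction models, and run S-PrediXcan using models with zscore_pval < 0.05 and rho_avg > 0.1. Keep Bonferroni-significant results whose prediction-performance P value is under 0.05 divided by the number of hits. Provided the peak reaches P < 5×10⁻⁸, run coloc.abf over 5 Mb on each side, accepting PP.H4 > 0.8 with PP.H3 < 0.5.

Tight linkage can let neighboring genes pass together, so regard the output as a candidate list. Use the additive results as planned, and take the genes that pass both analyses to the bench.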